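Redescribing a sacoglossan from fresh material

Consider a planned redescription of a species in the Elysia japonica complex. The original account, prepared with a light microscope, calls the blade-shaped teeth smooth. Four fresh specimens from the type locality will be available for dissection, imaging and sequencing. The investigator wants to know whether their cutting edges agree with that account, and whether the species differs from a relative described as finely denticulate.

The historical score is unconfirmed, because fine denticles can escape the light microscope. One modern image of a smooth active tooth would not confirm it either. Within this complex, E. aowthai can bear smooth and denticulate edges in a single radula, and sparse evidence shows that an older tooth can have denticles when the active one shows none. The variation remains unexplained.

Examine dried, gold-coated radulae by scanning electron microscopy; 15 kV is suitable. Begin with a general view that fixes tooth positions relative to the active tooth, then compare its edge with those of the descending series. When both conditions are present, publish figures of both and identify their positions. When no denticles appear, extend the search to all clean, intact edges visible in the two limbs. Only then write "smooth", adding the extent of the search.

Whatever the edges show, they cannot by themselves distinguish these two species. Decide their status by also comparing the tooth tips, pericardium, dorsal sinuses and DNA.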